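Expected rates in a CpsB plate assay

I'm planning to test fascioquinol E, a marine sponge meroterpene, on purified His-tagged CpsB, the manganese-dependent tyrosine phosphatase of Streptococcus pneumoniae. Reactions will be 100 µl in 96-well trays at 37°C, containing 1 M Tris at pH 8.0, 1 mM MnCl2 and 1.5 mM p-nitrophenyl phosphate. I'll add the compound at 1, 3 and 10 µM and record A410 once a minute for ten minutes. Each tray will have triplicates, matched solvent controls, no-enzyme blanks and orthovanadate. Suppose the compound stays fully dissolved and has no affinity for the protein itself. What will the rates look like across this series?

Let's ask how the compound could change the rate without binding CpsB. It could take up manganese, but we have 1 mM metal against at most 10 µM compound. Even tight one-to-one binding removes only 1%. The molar Tris binds some manganese weakly, but that is the same in every well and provides a reservoir. Meaningful depletion would need hundreds of micromolar compound.

Next we consider the quinol, which could oxidise at pH 8 with manganese present, giving a little peroxide and coloured quinone. CpsB uses metal-activated water, so it lacks the catalytic cysteine that makes classical tyrosine phosphatases so vulnerable to oxidation. Any colour from 10 µM compound should be slight beside the accumulating nitrophenolate, and a constant offset drops out of the slope. Solvent effects are matched, while the blanks cover spontaneous substrate hydrolysis and manganese browning.

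We should therefore see a flat series. Blank-corrected rates at 1, 3 and 10 µM will match the solvent control within ordinary well-to-well scatter, with approximately linear traces while substrate consumption stays low. Orthovanadate at an effective concentration should inhibit, and the no-enzyme wells should barely change.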